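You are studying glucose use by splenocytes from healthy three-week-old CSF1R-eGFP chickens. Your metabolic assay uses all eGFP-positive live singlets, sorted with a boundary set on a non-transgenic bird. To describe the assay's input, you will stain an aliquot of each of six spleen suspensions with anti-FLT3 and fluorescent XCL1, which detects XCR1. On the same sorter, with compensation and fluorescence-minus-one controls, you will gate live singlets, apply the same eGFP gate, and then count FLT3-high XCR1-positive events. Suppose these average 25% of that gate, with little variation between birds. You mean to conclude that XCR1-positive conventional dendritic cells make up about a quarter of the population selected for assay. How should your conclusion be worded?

Your claim concerns the population selected for the assay, so the first thing to check is the denominator. You use the same suspensions, sorter, live singlet gate and eGFP boundary for both counting and selection. The percentage therefore describes the population you intend it to describe. Dissociation may recover some splenic cells better than others, but that affects the stained aliquot and the assay input equally.

The reporter's name might suggest that everything in the gate should be a macrophage. However, CSF1R reporter expression can extend to dendritic cells, and you are identifying those independently. High FLT3 together with XCR1 is an appropriate definition of this conventional dendritic cell population in chickens. Any dendritic cells outside the eGFP gate would matter for a census of the spleen, but they do not enter your assay.

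On the staining side, eGFP spillover and myeloid autofluorescence could shift the boundaries, which your compensation and fluorescence-minus-one controls address. Those controls do not measure nonspecific ligand uptake, but a macrophage would also have to stain strongly for FLT3 to be miscounted, making a substantial error unlikely. Singlet gating limits dendritic cell and macrophage conjugates. XCL1 binding cannot alter the metabolic measurement either, because you stain a separate aliquot.

Six birds with closely agreeing values adequately support an approximate proportion at this age and health status. You are also claiming only a share of the cells, which requires no assumption about how much glucose each type uses.

Your conclusion stands, and I would state it confidently: "XCR1-positive conventional dendritic cells, identified as FLT3-high, XCL1-binding cells, made up approximately 25% of the live, single eGFP-positive splenocytes selected for metabolic assay from healthy three-week-old CSF1R-eGFP chickens (mean of six birds)."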